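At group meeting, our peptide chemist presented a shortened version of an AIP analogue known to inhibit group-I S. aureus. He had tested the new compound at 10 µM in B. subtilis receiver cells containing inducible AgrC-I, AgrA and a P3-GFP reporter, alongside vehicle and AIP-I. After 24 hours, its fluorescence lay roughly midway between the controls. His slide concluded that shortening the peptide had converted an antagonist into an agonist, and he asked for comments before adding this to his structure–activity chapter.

The slide credits the chemistry with a reversal that the change of host could explain entirely. The parent was classified in S. aureus, whereas the derivative was tested in B. subtilis. There, some native inhibitors give about half to three quarters of the cognate response when added alone, with AIP-III near the top of that range. His compound may still be an inhibitor.

He should proceed as follows.

1. Establish the window. Measure F, fluorescence divided by OD600 after subtracting blanks, without inducer, with inducer and vehicle, and with inducer and saturating AIP-I. Basal AgrA activity can leave the last two only about twofold apart. If background is high, test a strain expressing only AgrA and adjust the inducer, then recheck growth and inhibitor behaviour.
2. Run the parent, AIP-II and AIP-III individually. AIP-II will probably lie below vehicle and AIP-III well above it. If the parent also activates, the slide's argument disappears.
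3. Retest the derivative on that plate and calculate (F_derivative − F_vehicle)/(F_AIP-I − F_vehicle). Score the controls likewise, preserving negative numbers and treating positive ones as provisional.
4. Add parent and derivative separately to cells receiving a fixed activating dose of AIP-I. If the derivative pulls that signal down, it is a partial agonist in this receiver, which is compatible with native inhibition.
5. Titrate both compounds, because one high dose can hide large differences.
6. Compare both in a group-I S. aureus reporter. This experiment decides his claim. Putting the complete agr operon into B. subtilis will not serve, since AIP-III can fail to inhibit there too.

Most peptides do keep their direction between hosts, and the reason for the exceptions is unsettled, with membrane composition only one possibility. For now, he can write that the derivative raises GFP in this receiver.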